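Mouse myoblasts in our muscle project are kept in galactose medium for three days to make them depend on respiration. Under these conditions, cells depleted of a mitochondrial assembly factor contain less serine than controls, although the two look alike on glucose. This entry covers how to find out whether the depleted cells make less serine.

A metabolic block established over days can survive minutes of glucose, so the tracer need not be the growth sugar.

1. Spike concentrated [U-¹³C₆]glucose into the existing medium, since replacing it disturbs metabolism. Glucose labels 3-phosphoglycerate quickly, whereas glutamine labels it poorly and galactose enters slowly.
2. Extract at 10 and 30 minutes to limit recovery.
3. Compare M+3 fractions. Similar, substantial 3-phosphoglycerate labeling with lower phosphoserine and serine labeling indicates a downstream block.
4. Check pool sizes in unpulsed cultures, because the method is lightly tested and could miss rapidly reversed defects.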